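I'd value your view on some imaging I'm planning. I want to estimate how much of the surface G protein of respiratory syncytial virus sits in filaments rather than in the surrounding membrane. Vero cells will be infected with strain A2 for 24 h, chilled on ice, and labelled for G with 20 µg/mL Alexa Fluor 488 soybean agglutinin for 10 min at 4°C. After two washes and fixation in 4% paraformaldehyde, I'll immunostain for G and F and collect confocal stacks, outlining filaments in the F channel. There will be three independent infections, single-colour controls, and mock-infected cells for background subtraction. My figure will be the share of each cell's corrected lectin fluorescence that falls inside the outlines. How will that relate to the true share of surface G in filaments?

Let's start with what lights up. Soybean agglutinin binds terminal N-acetylgalactosamine and, more weakly, galactose. G is a mucin-like protein with dozens of O-linked sugars, so it offers a dense, multivalent target. Labelling intact cells in the cold keeps the signal at the surface and limits uptake and lectin-driven rearrangement.

Now suppose we took G away. Could F still light up the filaments? It carries only a few N-linked glycans, which are much poorer targets. To shift our fraction appreciably, F would need to supply a substantial part of the signal and be distributed differently from G. The first condition is unlikely, so we would expect a small contribution.

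We would also still have host glycans. Mock subtraction removes their usual contribution, leaving any change caused by infection. That matters if mock cells approach infected cells in brightness, but with abundant G at 24 h it should be secondary. Our G immunostain gives us a check, since strong lectin signal on surfaces lacking G would expose it.

Finally, filaments are thinner than the confocal resolution, so outlines include some underlying membrane and lose some blurred filament light. That affects filaments lying flat on the cell most, and modestly widening and narrowing the masks will show us how much.

So we should expect the corrected lectin share to approximate the true share of surface G in F-positive filaments. We can report it as that estimate, with outlining as the main practical uncertainty and little inflation from F.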